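When two mechanisms can sustain one outcome, disabling either may seem to do nothing. The adhesion protein vinculin, for example, is latched by two internal contacts. Loosening just one yields essentially no droplets with its partner talin, since the other keeps it closed.

The substitute can also be induced. Activated dendritic cells given galactose instead of glucose lose much of their glycolysis but increase respiration. Their growth regulator mTORC1 stays active, and so falsely appears indifferent to glucose.

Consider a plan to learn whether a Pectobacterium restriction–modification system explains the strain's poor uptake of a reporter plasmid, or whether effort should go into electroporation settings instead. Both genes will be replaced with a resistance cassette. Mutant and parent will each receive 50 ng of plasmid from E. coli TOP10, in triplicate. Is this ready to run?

The plates will record failure to establish, whatever its cause. The endonuclease is one latch, and the deletion may engage another, much as galactose raises respiration. Without the methyltransferase, some cells derepress a Type IV nuclease that cuts DNA bearing E. coli's methyl marks. Equal counts would then wrongly clear the system and send the investigator off adjusting voltages.

The frequency of this exchange is unknown, so the plan must exclude it. Add a mutant with an inactive endonuclease and intact methyltransferase, and dismiss restriction only if its efficiency relative to the parent is tightly around one with unprotected plasmid. Test the cassette mutant with plasmid from TOP10, the parent and itself, and repeat with the methyltransferase expressed, against an empty vector. A second barrier predicts that its own plasmid does best, and that the methyltransferase helps only the others.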